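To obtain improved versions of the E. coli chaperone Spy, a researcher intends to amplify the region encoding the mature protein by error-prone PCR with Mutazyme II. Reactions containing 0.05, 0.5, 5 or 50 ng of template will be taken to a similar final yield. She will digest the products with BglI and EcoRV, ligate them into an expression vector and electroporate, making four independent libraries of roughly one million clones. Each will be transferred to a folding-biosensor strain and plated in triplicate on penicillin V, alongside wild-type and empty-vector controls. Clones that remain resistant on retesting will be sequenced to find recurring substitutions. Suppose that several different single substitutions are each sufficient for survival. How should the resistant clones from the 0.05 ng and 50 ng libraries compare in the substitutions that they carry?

Let's begin with what template amount changes. Errors accumulate with each doubling, and reaching the same yield from a thousandfold less template takes about ten extra doublings. For a yield near a microgram, we have roughly 14 doublings against 4, or a few more in each if those masses refer to whole plasmid. We therefore expect two to three times the mutation load at 0.05 ng. Over roughly 400 bases, that might mean four to six nucleotide changes against one to three.

Could so little template create a bottleneck, letting an early error take over? Even 0.05 ng of a plasmid of a few kilobases is around ten million molecules. Any one first-round error is a tiny fraction of the product, so such jackpots should not dominate.

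Could the libraries sample different winners? There are only about 1,200 possible single-base changes, and each library has a million clones carrying a million or more mutations. A typical change appears hundreds to thousands of times. Even allowing for polymerase bias and losses on transfer, both libraries should contain essentially all the useful substitutions reachable by one base change.

We also have to allow for extra mutations damaging Spy. That will remove more potential winners from the 0.05 ng library and narrow the difference in mutation load among survivors, but with this coverage it should not eliminate any winning substitution. Since one substitution suffices, the heavily mutated library has no exclusive route to survival.

So we expect largely the same beneficial substitutions to recur in both libraries. Resistant 50 ng clones will more often carry one alone or with few other changes, while 0.05 ng clones will carry more assorted passengers and occasionally two beneficial changes. Recurrence across libraries identifies the likely causes, and the 50 ng clones will be the easiest to interpret.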